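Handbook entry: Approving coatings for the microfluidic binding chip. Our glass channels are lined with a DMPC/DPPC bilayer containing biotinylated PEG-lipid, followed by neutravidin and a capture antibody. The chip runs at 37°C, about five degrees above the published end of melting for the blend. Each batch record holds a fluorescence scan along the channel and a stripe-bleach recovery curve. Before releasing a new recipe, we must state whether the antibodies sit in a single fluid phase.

1. Scan an open replica by atomic force microscopy at 37°C, covering about 3 µm, to establish a baseline.
2. Add the usual neutravidin dose, wait an hour and rescan. This matters most, because binding can apparently create gel nanodomains above the published melting range.
3. Compare diffusion with an identically coated DMPC channel. Reproducible slowing suggests obstacles, which leave fluorescence even and recovery complete because they are tiny and anchors pass around them.
4. Warm and recool any patches. Their gel identity is only inferred, and reversible disappearance supports it.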